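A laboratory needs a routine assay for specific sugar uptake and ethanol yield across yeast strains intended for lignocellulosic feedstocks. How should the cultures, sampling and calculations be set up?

I'd use small anaerobic batch fermentations (oxygen-limited for yeasts such as Scheffersomyces stipitis) at a known biomass, with three independent precultures per strain and a reference strain in every run. Test in defined medium for intrinsic capacity and in your target hydrolysate, since rankings often differ.

- Use mineral medium with vitamins, 20 g/L glucose and 40 g/L xylose, buffered at pH 5.5 with 50 to 100 mM MES or citrate. Add 10 mg/L ergosterol and 420 mg/L Tween 80. Match the hydrolysate's pH and check both afterward, because acetic acid toxicity depends strongly on it.
- Harvest glucose-grown precultures in late exponential phase, wash, and pitch at 1 to 2 g dry weight/L. Use 60 mL in 100 mL serum bottles, flushed with nitrogen and vented through airlocks for anaerobic runs, at 30 °C and 150 rpm.
- Take 0.5 mL immediately, every 1 to 2 hours during glucose use, then two or three times daily to 72 hours, aiming for five points per phase. Read OD, filter promptly and freeze.
- Measure sugars, ethanol, xylitol, glycerol and acetate by ion-exclusion HPLC with refractive index detection (5 mM sulfuric acid, 0.6 mL/min, 60 °C). Mannose and galactose coelute with xylose, so use a lead-form column for softwood sugars.

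Calculate specific uptake in g/g/h as sugar consumed divided by the area under the biomass versus time curve, separately for each sugar and over the same concentration window for all strains. Calibrate OD against dry weight for each strain.

Ethanol yield is the slope of ethanol produced against total sugar consumed. Expect roughly 0.35 to 0.46 g/g, against a theoretical 0.51. Check that carbon recovery, including estimated CO2, is about 95 to 105%, and run an uninoculated bottle spiked with ethanol to estimate evaporation. Report lag and residual sugar too, since specific rates can miss tolerance differences.

If you also rank adapted strains at high density in xylose with acetic acid, test both glucose-grown and xylose-grown inocula, calculating uptake from pitching so lag counts. Xylose preculture hides differences in switching from glucose, so the rankings may reverse. Favor the glucose-grown ranking if your process consumes glucose first.

For dozens of strains, screen first by CO2 weight loss. Confirm finalists in bioreactors with pH control and off-gas analysis.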